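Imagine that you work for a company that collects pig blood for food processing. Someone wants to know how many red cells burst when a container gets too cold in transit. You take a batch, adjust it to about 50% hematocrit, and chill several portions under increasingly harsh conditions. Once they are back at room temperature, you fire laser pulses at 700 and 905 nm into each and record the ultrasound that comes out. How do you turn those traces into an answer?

Compare every portion with undamaged blood from the same batch. That comparison carries the answer, for a reason you might not guess. Bursting a cell merely lets its hemoglobin out, so surely the signal stays put? In concentrated blood under near-infrared light, it falls. Break a quarter of the cells and you should expect to lose roughly a quarter of the apparent hemoglobin. The free pigment still absorbs. The loss of scattering may change where the light deposits its energy, but the explanation remains open.

So save that reference, and centrifuge a little to find its hematocrit, H0. Lyse some more completely, clear the debris, and combine it with intact blood to give known levels from zero to 30%.

Now measure everything without moving the optics or the detector. Take each peak-to-peak height, and divide out fluence and gain. That gives you P, which equals εHb times a plus εHbO2 times b. You look up the extinction coefficients, so two wavelengths give you two equations in two unknowns. Add a and b, and call the sum T. The reference gives you T0.

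Multiply H0 by T/T0 and you have intact hematocrit. Subtract T/T0 from one and you have the fraction burst. That figure tends to run high when damage is heavy, so plot it against the truth for your known mixtures and read your corrected answers from the curve.

Then challenge your result. Does a separate hemoglobin assay show that you threw none away with the debris? Does spun hematocrit agree within about a tenth for mildly damaged portions? How much do replicates scatter? They will probably hide a few percent lysis. You can also get saturation from b/T, but it responds little to lysis and can read low, so confirm it another way.

Finally, this rests on a small body of evidence. Your own mixtures must show that it holds for pig blood.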